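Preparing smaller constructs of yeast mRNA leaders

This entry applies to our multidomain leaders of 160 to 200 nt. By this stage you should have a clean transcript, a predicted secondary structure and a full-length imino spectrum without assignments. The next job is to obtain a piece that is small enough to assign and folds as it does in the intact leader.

1. Trim both ends in 10-nt steps, comparing imino spectra under identical conditions, because predicted boundaries can mislead.
2. Flag new peaks and lost core peaks, since either suggests altered folding.
3. Continue below failed lengths with asymmetric cuts, because removing a mispaired strand can restore the fold.
4. Between neighbours that differ, even two failures, move one end by single nucleotides. One residue can be decisive, although how often is unknown.
5. Check the shortest match against the full-length imino NOESY, because 1D peaks can coincide by chance.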